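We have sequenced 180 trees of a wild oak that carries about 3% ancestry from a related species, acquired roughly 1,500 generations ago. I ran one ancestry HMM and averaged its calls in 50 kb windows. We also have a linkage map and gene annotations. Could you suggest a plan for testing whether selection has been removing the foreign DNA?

First find out at which scales your map can be reproduced. Your tracts average about 1/1,500 Morgans, but ancestry this old and rare is hard to call, and 180 trees cannot restore a tract missed in every carrier. Expect callers to agree weakly at 50 kb, and perhaps to agree well only over megabases. Detection is also easier where low recombination leaves physically longer tracts, which can hide or reverse the positive ancestry–recombination correlation that purging creates.

1. Run two more callers. From each, calculate frequency using mean posteriors and several call thresholds.
2. Interpolate these maps and recombination onto one evenly spaced grid, capping extreme rates.
3. Apply the maximal overlap Haar wavelet transform to each chromosome. This separates the scales that your windows mix together.
4. At each scale, calculate variance as the mean squared coefficient, and correlate the coefficients of each pair of ancestry maps. Weight the chromosomes containing that scale by length, and jackknife over chromosomes for intervals. This comparison matters most, because it decides which scales you can interpret.
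5. Calculate each map's correlation ρ with recombination in the same way. A scale contributes ρ√(pq) to the overall correlation, where p and q are its shares of the two variances. Among-chromosome and leftover scaling terms supply the rest.
6. Infer purging only where positive correlations survive changes of caller and threshold, and check gene density as a confounder. At those scales, ρ² is a rough lower bound on the share of ancestry variance due to selection.

Treat negative fine-scale values as suspected artifacts, even if several callers give them, since callers can share biases. Selection favoring introgression could also produce them. The evidence on resolution is narrow and lacks ground truth, so let step 4 set the cutoff for your oaks.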